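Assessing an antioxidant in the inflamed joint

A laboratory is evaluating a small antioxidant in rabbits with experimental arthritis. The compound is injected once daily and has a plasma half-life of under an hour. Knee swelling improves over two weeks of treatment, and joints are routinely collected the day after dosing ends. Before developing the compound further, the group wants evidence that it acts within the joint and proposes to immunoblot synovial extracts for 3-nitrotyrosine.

Set the harvest by the time since injection, beginning with a sample taken soon after a dose. Nitrated protein cannot be assumed to preserve a history of protection. With tempol in inflamed mouse skin, for instance, suppression appears within 30 minutes and is gone a day later, although the disease improves. Routine next-day collection could likewise make this compound seem inactive.

The window in rabbit synovium has to be established directly. Pilot collections at about 30 minutes, at a few hours and immediately before the next scheduled dose. Pair each with arthritic vehicle controls, and include healthy animals. Measure swelling before the final injection, dose the animals in sequence to keep intervals exact, and freeze the synovium as soon as it is removed.

Solubilize the tissue in 2% SDS containing protease inhibitors, blot about 50 µg of protein, and express total lane intensity relative to a loading control. Provided that arthritis elevates the signal, compare drug and vehicle at each time. A decrease confined to early samples indicates temporary suppression and should be reported with its interval.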